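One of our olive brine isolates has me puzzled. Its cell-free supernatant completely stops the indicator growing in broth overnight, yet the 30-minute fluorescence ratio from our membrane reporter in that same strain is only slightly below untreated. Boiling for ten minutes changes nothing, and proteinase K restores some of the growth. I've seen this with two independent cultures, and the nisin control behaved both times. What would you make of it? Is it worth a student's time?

My best bet is a heat-stable bacteriocin plus acid, and it deserves two or three weeks of a student's time. The partial protease rescue fits that, though digestion may have been incomplete.

Don't rule out pores yet. If your reporter is pHluorin2, acidic, lactate-rich supernatant can dim it and erase both excitation peaks even in buffer, so a near-normal ratio may hide damage. How often this happens is uncertain, so compare raw and neutralised samples. Trust the ratio only if excitation at 440 nm reads below the mean of 400 and 480.

Have the student adjust the supernatant to assay pH (about 6.2) and compare twofold dilutions in both assays, with and without proteinase K (1 mg/mL, two hours at 37 °C, then boiled). Include an enzyme-only control and medium matched for lactate and salt. If neutralising removes the inhibition and acidified medium reproduces it, I would stop there.

If protease-sensitive activity remains and the ratio now drops, you probably have a pore former. If it stays high, concentrate tenfold by ammonium sulfate precipitation or C18 extraction and follow the reporter for four hours alongside viable counts. Spike one sample with nisin to check that the preparation isn't masking the signal. A response now points to a dilute or slow pore former. Growth arrest well before any ratio change, at several times the inhibitory concentration, suggests another target, such as cell wall synthesis with lactococcin 972. That result would justify purification and a genome sequence to see whether the peptide is already known.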